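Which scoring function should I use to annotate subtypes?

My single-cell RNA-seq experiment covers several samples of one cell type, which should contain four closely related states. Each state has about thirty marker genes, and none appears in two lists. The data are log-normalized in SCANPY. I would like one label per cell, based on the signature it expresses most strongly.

Best answer: Make Adjusted Neighborhood Scoring your default. The top expression bin in `score_genes` is too broad to supply fair controls, so even disjoint lists acquire different offsets, and one can win everywhere.

Order genes by their mean across all samples together, dropping any marker in the highest 50. For each signature, take its genes out of that ordering and slide a 100-gene window along it. Pair every marker with the window that best matches its mean. Per cell, compute score = mean(marker expression − mean expression of its window), and assign the largest.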